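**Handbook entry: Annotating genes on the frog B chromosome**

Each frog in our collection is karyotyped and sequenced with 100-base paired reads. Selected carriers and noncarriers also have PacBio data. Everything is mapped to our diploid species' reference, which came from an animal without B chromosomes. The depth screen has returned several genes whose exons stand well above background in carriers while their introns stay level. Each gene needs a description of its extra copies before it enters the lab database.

Entering these genes straight away as retrocopies could give them the wrong origin and far too short a length. Complete duplicates look identical in this screen when their introns have changed too much for short reads to map. Even crisp exon boundaries can reflect conservation ending near a splice site.

1. **Quantify the excess.** Divide depth by each frog's genome-wide mean, then compute separate exon and intron ratios of carriers to noncarriers. With exon ratio R, a single-copy locus has roughly 2R − 2 additional copies. We use exons because their reads are likeliest to map. Flag thin noncarrier coverage, which raises R artificially.

2. **Look for introns in the long reads.** Compare carriers and noncarriers using a genomic aligner. Long reads can span sequence where short reads fail, so raised depth throughout, with variants concentrated in introns, indicates a complete duplicate. This suggests age and purifying selection on exons, but does not justify the label "functional."

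3. **Look for joined exons in a second pass.** Give candidate long reads, clipped and unmapped ones included, to the splice-aware aligner GMAP. Reads passing directly between exons support a retrocopy. Default NGM-LR or BLASR runs can lose these reads, so flat depth in step 2 excludes nothing. Retain the first alignment, because this pass may leave most ordinary genomic reads unplaced.

4. **Use junctions when long reads are unavailable.** Seek exon-exon junctions unique to carriers, and assemble clipped ends and unmapped mates from exonic reads. Both structures cause clipping, so what matters is whether the sequence continues into another exon or a divergent intron. This fallback is logical but less established than comparing read types.

5. **Verify before entering a label.** The structure must account for every alignment and appear in other carriers. This matters because the precedents come from one fish group and supply no error rate or divergence cutoff. Without structural evidence, enter "exons amplified; either retrocopies or complete copies with unalignable introns."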